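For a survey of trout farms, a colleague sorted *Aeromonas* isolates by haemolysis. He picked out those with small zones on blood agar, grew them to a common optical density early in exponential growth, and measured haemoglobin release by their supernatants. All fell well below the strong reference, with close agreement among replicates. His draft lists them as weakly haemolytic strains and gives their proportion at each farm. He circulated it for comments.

Retest these isolates at a higher culture density before counting any as weak. Strains need not develop activity at the same stage of growth, so one matched harvest can confuse late activity with low capacity. Close replicates and small zones cannot rule that out.

Choose an early and a later harvest from pilot growth curves. At each, assay independent cultures with a matched strong reference and a known weak control. Calculate percentage lysis from absorbance as 100 × (sample − broth)/(detergent − broth), diluting saturated samples. Make comparisons within each density, correct for their number, and check that differences exceed control scatter.

Count an isolate as weak only if it remains clearly lower at both harvests. List those that draw level as strong in capacity and density dependent, leave those without later data unresolved, and recalculate the farm proportions.

This precaution is borrowed from *Brachyspira hyodysenteriae*, where catching up occurs at an unknown frequency. Only retesting will show whether it affects these isolates. If the intended trait is simply haemolysis under the original condition, the existing data suffice, provided the draft says so.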